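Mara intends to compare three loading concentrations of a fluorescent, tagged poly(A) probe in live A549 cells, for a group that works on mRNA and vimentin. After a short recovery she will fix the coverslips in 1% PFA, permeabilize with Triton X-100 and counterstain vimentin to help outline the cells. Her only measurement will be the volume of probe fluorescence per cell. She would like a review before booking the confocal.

The fixative would deserve attention if Mara were counting proximity ligation puncta between the probe and vimentin. In that assay, 1% PFA with Triton gives less signal than methanol with acetone, despite comparable staining. She is measuring only probe volume, however, and that is similar after the two treatments in these cells. Her vimentin counterstain is also similar either way, so switching would gain her nothing. She should keep PFA and Triton, use the same imaging settings and threshold for all three concentrations, and book the session.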